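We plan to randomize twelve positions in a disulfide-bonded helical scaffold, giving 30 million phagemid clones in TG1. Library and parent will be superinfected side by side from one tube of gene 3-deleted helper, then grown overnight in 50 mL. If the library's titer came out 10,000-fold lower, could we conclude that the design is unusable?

Dead helper is the usual suspect, but the same tube would have worked for the parent.

Look instead at how your producers are connected: each makes a different particle, and can receive those made by others. Under that arrangement, a harmful minority may spread and drag down everyone's output, so the total says little about the typical member.

TG1's F pili offer the way in, and some randomized domains may injure their host. That explanation is unproven, but a superinfected library can fall several logs below its parent and still package normally by another route. You could be discarding a usable design.

Before redesigning, move production to F-negative cells. Purify the plasmid pool from TG1 grown without helper, and electroporate it into DH5alpha already carrying the helper genome. Aim for 90 million transformants to retain about 95% of clones. Grow overnight at 32°C with 50 µg/mL ampicillin and 70 µg/mL kanamycin, expecting 10^10 to 10^11 colony-forming units per mL. Keep TG1 for cloning, titering and recovery after selection.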